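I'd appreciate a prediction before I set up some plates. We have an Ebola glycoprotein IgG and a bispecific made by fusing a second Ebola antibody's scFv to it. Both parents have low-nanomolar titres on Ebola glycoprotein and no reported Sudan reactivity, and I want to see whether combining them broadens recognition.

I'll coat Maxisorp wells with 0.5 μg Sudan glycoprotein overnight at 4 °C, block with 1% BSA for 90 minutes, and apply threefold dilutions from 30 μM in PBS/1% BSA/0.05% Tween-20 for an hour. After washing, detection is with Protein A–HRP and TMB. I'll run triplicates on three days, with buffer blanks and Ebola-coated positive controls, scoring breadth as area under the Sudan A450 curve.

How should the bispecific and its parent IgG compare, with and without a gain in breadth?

A real gain should give the bispecific a larger Sudan area, but it could also beat its parent with no gain at all. Your top concentration, 30 μM, is roughly 5–6 mg/mL, thousands of times the Ebola titres. At that level, even a tiny sticky fraction can give signal despite BSA and Tween. Appended scFvs tend to unfold and aggregate more than IgGs, so this background would favour the bispecific, and buffer blanks cannot reveal it.

Run the same dilutions of the bispecific and both parents on BSA-only and irrelevant-glycoprotein wells. Without added breadth, the Sudan curves should track those controls. With it, the bispecific should show Sudan binding well above both its own background and the parents, ideally at submicromolar concentrations.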